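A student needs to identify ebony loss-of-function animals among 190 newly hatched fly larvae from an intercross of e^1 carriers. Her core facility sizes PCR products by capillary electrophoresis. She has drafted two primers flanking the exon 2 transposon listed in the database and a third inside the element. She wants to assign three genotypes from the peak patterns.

**1. Will her design separate the genotypes?**

It probably will not. Homozygous e^1 flies can yield a wild-type-sized product across that site. Two flanking primers would then miscall about three quarters of the larvae. Even if the third primer produces a junction peak, homozygotes will resemble heterozygotes. Finer sizing cannot fix this.

**2. What should she run first?**

She should amplify across the site in dark homozygous adults beside wild-type controls. Findings are mixed among laboratories, so her own stock must decide. A wild-type-sized peak in the dark flies disqualifies the design, without showing that their gene works.

**3. What is a better route to ebony mutants?**

She can use e^11, which lacks about 500 bp. After mapping the deletion, she should place primers outside both ends. An 850 bp normal peak then corresponds to a mutant peak near 350 bp. Known heterozygotes must show both, since short products can dominate. To confirm loss of Ebony, she should test protein, because this allele can have elevated transcript despite no detectable protein.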